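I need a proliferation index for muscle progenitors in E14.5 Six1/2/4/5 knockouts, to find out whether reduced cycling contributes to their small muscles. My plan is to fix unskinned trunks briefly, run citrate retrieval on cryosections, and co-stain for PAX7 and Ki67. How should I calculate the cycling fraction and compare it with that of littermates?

Only progenitors with visible PAX7 enter your denominator. In these mutants, citrate can leave cells unseen that cold acetone makes visible, even while controls stain properly. This hasn't been systematically documented, but if the overlooked cells cycle differently, your index will be biased.

Settle detection first. Remove the skin from both genotypes and give them the same 15 minutes in 4% paraformaldehyde at room temperature. Skinning might itself remove the difficulty, so try three treatments on successive sections: your citrate retrieval, acetone at −20°C for 10 minutes with a 10-minute air-dry, and both together. Follow each with 0.5% Triton and 5% horse serum, and include no-primary controls.

Extra mutant nuclei, absent from citrate-only and no-primary slides, justify using that acetone treatment throughout. Without such a gain, keep citrate. Confirm that Ki67 stains under your chosen condition.

Mutant back muscle is truly depleted, so allow extra sections. If no PAX7+ cells appear, the index is undefined, and claiming absence requires an independent progenitor marker. Otherwise, divide PAX7+Ki67+ nuclei by all PAX7+ nuclei for each fetus, and compare genotypes under that one treatment.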